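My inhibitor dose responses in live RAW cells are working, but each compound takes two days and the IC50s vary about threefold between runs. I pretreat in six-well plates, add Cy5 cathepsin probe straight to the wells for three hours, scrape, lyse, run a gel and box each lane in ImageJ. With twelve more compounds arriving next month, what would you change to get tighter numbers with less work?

First, reanalyze your scans, boxing only the cathepsin bands. Non-quenched Cy5 probes can label serum albumin near 66 kDa regardless of inhibitor, so variable medium carryover can distort whole-lane IC50s.

Then shorten the labeling and standardize the pretreatment. A covalent probe gradually outcompetes reversible inhibitors, while irreversible ones look more potent the longer they incubate, so timing moves your IC50 either way. Three hours also lets newly made enzyme contribute.

- Run one probe time course at 15, 30, 60 and 120 minutes, and choose the earliest clear signal that is still rising.
- Move to 24-well plates, seeding about 200,000 cells per well the night before. Keep passage range and serum lot consistent, since RAW cathepsin levels vary with cell state.
- Pretreat for exactly one hour with eight threefold dilutions at matched DMSO. Include vehicle and E-64d wells, plus a reference compound each run.
- Skip scraping and protein assays. Wash twice to remove serum, lyse in 60 µl of reducing sample buffer, boil and load equal volumes, sonicating if viscous.
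- Reuse saved ImageJ boxes around the same cathepsin band, normalize to total protein and fit between the vehicle and E-64d signals.

Screen all twelve at 0.1, 1 and 10 µM first, then run three independent full curves on the best. If IC50s still drift together, report potency relative to the reference.

For larger batches, a quenched probe with 96-well flow cytometry is faster, although it cannot distinguish individual cathepsins and needs validating against your gel. Some, such as GB119, may miss cathepsin B.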